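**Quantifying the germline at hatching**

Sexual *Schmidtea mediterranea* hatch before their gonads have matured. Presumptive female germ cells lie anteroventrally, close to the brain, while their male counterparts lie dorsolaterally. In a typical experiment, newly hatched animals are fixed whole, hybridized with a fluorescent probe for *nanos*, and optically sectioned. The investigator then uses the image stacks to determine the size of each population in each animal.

Germ cells at this stage should be identified by coexpression of *nanos* and *piwi-1*. Neither suffices throughout the animal: *piwi-1* also labels neoblasts, and approximately 60% of anteroventral *nanos*-positive cells lack *piwi-1* and are probably somatic. Scoring *nanos* alone thus overstates female numbers about 2.5-fold, however clean the preparation. Male numbers are unaffected.

Detect the transcripts in separate channels with a DAPI counterstain. Examine each region section by section, omitting the eyes and assessing the channels independently. Record nuclei surrounded by both signals as germ cells, and keep cells with only *nanos* outside that total. If neoblasts at the same depth or dorsolateral germ cells stain poorly for *piwi-1*, improve detection first.

The marker *klf4l* is useful only for subdividing the population, since it labels nearly all male but just over half of female hatchling germ cells.

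Existing counts can be converted to estimates by multiplying by the regional coexpressing fraction, roughly 0.4 anteroventrally and 1.0 dorsolaterally at one day. These values have a narrow evidence base and are best verified by double labeling age-matched animals. They should not be extended to other ages, asexual animals or other species.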